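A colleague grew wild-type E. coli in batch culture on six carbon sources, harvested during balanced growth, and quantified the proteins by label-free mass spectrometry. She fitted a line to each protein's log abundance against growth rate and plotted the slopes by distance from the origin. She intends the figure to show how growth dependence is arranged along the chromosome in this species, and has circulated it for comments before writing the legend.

Bring in every other suitable dataset before interpreting this figure. Slopes from one experiment carry its measurement errors and the peculiarities of its media. Many would change sign in another laboratory, and even the overall trend could vanish or turn around. I recommend these revisions.

1. Gather wild-type, steady-state series, batch or continuous, each covering a twofold or wider range of growth rates. Aim for dozens of conditions altogether.

2. Match genes to a single reference genome. Convert mass fractions to copy fractions by dividing by molecular weight and rescaling to sum to one.

3. In each series, retain genes seen in at least half the conditions. Add a pseudocount near the lowest detected fraction, about 10⁻⁸. Rerun with zeros treated as missing, since they can control a fit.

4. Regress ln(fraction) on growth rate μ within each series, using three or more conditions, and save the slope k and standard error SE. A single pooled regression could mistake laboratory offsets for growth effects. With 0.619μ as the predictor (μ per hour), gene dosage alone predicts k = 0.5 − x, where x is 0 at the origin and 1 at the terminus.

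5. For genes found in most series, calculate Σ(k/SE²)/Σ(1/SE²). Make sure no small series takes over through accidentally tiny errors.

6. Show how often signs agree, along with the positional trend of each series.

7. Recompute the consensus from about 100 random subsets of conditions at each of several sizes, and plot its correlation with position against size. A curve that is still strengthening at the end suggests the true association is stronger.

The legend should say that the values average over environments, and that disagreement among series may include real regulation. These cutoffs and weights are practical defaults, so vary them to see whether the conclusion holds.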